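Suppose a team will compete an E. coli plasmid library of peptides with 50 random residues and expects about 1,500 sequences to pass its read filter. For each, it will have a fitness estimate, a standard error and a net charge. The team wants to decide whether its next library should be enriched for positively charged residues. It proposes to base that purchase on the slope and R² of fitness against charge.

A quick regression through all 1,500 points could make one peptide's success look like a general benefit of charge, and send the team after the wrong library.

**Question 1. How could so many points give a misleading answer?**

Distinct sequences in such libraries can be near-identical relatives that pass the filter and recur in every replicate. The largest family can hold about a fifth of the sequences, which would be roughly 300 here. Its members will have almost the same charge. If they also have similar fitness, they pull the line toward themselves and shrink its interval by repeating the same evidence.

**Question 2. How should the team find the independent units?**

It should count mismatched residues between every pair of sequences, including mutations in the constant flanks. Unrelated peptides differ at about L(1 − Σp²) positions, where L is the number of random positions and p is each residue's frequency. That is about 47 of 50, so chance cannot explain close matches.

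Next, it should link pairs that fall within a cutoff and treat each connected group as a family. It should try cutoffs from 6 to 29 and choose one where membership is stable. Finally, it should tabulate family sizes, count the hits in the largest families, and report both sequence and family totals.

**Question 3. Which analysis should decide the purchase?**

One approach is to regress fitness on charge with family as a random effect, then confirm with only each family's most precise member, the one with the highest w = 1/SE². Dropping members may cost power.

For R², the team can collapse both fitness and charge to family means, Σwx/Σw, and weight each point by Σw. A large family can still weigh heavily in that fit, so R² should not decide alone.

If the positive slope holds in the mixed model and among representatives, the team should try the enriched library. If it appears only when every sequence counts separately, the team should keep its current composition.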